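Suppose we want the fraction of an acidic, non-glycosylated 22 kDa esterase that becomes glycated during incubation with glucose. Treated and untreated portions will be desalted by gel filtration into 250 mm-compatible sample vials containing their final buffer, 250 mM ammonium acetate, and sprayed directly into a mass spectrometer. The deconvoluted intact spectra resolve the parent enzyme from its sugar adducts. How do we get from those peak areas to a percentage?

Each glucose that condenses with the protein adds 162 Da. A molecule of parent mass M carrying n sugars therefore appears at M + 162n. Call that peak's area A(n).

If the forms respond about equally, as this measurement usually assumes, then A(n) = cN(n), where N(n) is the number of molecules and c is a common response factor. Taking a ratio cancels c:

Percent glycated = 100 × [A(1) + A(2) + …] / [A(0) + A(1) + A(2) + …].

Buffer strength would need attention if glycation were inferred from retention on a boronate column. There, at least one small, acidic, non-glycosylated protein binds substantially in 250 mM ammonium acetate despite having little or no glycation, so the bound area likely reads high. Similar proteins are best started on such columns at 100 mM without magnesium.

Here, molecules are sorted by mass, and no boronate binding enters the derivation. An unglycated esterase molecule counts toward A(0) regardless of how it would behave on that resin. Keep the 250 mM buffer and apply the formula to both portions.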